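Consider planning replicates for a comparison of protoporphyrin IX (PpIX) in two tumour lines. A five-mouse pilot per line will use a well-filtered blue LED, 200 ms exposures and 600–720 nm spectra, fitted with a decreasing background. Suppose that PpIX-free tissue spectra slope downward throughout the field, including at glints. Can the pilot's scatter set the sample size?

The calculation rests on amplitudes from a constrained fit, and an unsuitable constraint passes its error into them. With a filtered white lamp, leakage can overpower autofluorescence and turn the background upward. A downward-only model then adds uncertainty and probably understates weak PpIX, which would mislead a power calculation.

This requires backgrounds that actually rise. With a well-filtered LED, a decreasing model is acceptable once blanks support it, and these do, even at glints, where reflected leakage would show most. Fit the pilot as planned. Average the amplitudes within each mouse, take the standard deviation between mice, and calculate the number needed for the smallest difference of interest.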